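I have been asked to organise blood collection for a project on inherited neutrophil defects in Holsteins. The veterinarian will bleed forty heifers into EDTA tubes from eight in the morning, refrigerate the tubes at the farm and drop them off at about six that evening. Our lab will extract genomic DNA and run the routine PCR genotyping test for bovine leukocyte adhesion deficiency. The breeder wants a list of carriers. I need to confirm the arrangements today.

A genotype call comes from DNA released when the white cells are deliberately lysed, and that DNA carries the same inherited alleles whether the cells were thriving or dying beforehand.

I paused over the ten hours in the refrigerator because this is a neutrophil project. If we were measuring viability, phagocytosis or oxidative burst, that wait would be unacceptable. Chilled bovine neutrophils become apoptotic over a working day in either EDTA or ACD, and I would need a driver so that isolation could start within three hours of the first bleed. But nothing in this request needs a living cell. Genomic DNA in refrigerated EDTA blood remains suitable for routine PCR for days.

I will therefore confirm the evening delivery. I will ask the veterinarian to invert each tube to prevent clots and check its label against the ear tag. We will keep the blood cold overnight, extract in the morning, check DNA yield and purity, and genotype alongside known carrier, non-carrier and no-template controls. The breeder can then have the list.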